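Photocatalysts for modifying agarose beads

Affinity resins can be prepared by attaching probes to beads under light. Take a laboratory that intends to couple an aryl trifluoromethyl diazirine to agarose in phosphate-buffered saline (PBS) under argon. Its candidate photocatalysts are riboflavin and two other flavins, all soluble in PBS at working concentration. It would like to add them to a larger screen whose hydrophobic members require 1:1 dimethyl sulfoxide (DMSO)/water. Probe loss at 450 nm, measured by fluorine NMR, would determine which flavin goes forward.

Before a shared solvent can stand in for buffer, each candidate must be shown to behave alike in both. The reason comes from a related photo-oxidant. One deazaflavin converts an aryl trifluoromethyl diazirine completely in some 5 minutes in PBS, but leaves a small amount after 15 minutes in 1:1 DMSO/water, where it also decomposes more. Whether flavins pay the same price remains an open question. If they do, the screen could pass over the best catalyst for the beads.

The simplest course is to compare the flavins in PBS, keeping DMSO to the roughly 2% supplied by stocks. Where they must join the larger screen, proceed as follows.

1. Prepare 10 mM diazirine and 1 mM solutions of each flavin in DMSO.
2. For each flavin, set out five vials containing 1 mL of PBS at pH 7.4 and five containing 1 mL of 1:1 DMSO/water. Add 10 µL of probe stock and 10 µL of catalyst stock to each.
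3. Seal the vials and pass argon through the liquid for 10 minutes.
4. Reserve one vial in each solvent as a dark control. Expose the rest to a 30 W, 450 nm LED for 1, 2, 5 and 15 minutes.
5. Integrate the diazirine's ¹⁹F signal against an internal standard. Divide by the corresponding dark value and subtract from one to obtain conversion.
6. Plot the two time courses together. Agreement at full conversion says nothing about relative speed, so use briefer exposures if both are complete at the first point.

Where the curves coincide below full conversion, keep that flavin in the shared screen. Where they separate in either direction, benchmark it in PBS. Take the candidate with the best activity for buffer forward to a small batch of agarose, and adopt it once probe attachment is confirmed.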